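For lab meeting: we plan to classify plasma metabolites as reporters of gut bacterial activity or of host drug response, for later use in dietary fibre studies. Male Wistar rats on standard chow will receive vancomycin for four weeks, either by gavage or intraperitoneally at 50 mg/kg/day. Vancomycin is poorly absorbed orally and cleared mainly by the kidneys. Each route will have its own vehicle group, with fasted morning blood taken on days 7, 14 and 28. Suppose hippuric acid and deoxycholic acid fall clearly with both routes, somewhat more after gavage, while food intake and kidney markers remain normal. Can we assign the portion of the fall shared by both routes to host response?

To call the shared fall a host response, I need both routes to expose the host while only gavage affects the gut bacteria. The first part is already shaky. Oral vancomycin is poorly absorbed, so a direct systemic effect should be much larger after injection, yet the fall is larger after gavage.

I can set aside reduced feeding, since intake is normal, and route-matched vehicles and fasted morning sampling cover handling and timing. Normal kidney markers argue against substantial renal injury, which would tend to raise plasma hippurate anyway.

That leaves whether injected vancomycin really spares the gut. Mainly renal clearance still allows a little to enter through bile or across the intestinal wall. A 300 g rat receives 15 mg daily. If just 1% reached about 10 g of gut contents, that would be around 15 micrograms per gram, against inhibitory concentrations of roughly 1 microgram per millilitre for many susceptible Gram-positive bacteria. The 1% is my guess, and binding would reduce the active concentration, but it shows how little leakage is needed. Once there, the drug is poorly reabsorbed, and dosing continues for four weeks.

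The metabolites themselves point the same way. Deoxycholic acid is made by bacterial 7α-dehydroxylation, largely by vancomycin-sensitive clostridia. Hippurate needs host glycine conjugation, but much of its benzoate precursor comes from microbial processing of plant compounds in chow. A large gut exposure after gavage and a smaller one after injection would give exactly this pattern. If the bacterial effect is near saturation, even very different exposures could produce similar falls. A host contribution remains possible, but comparing routes cannot isolate it.

So I would not assign the shared portion to host response. The risk of mislabelling two bacterial reporters, and then misreading the fibre studies, is high. I would treat both as probably microbial, and measure faecal vancomycin and community composition in all groups before using the injected arm as a host-only comparison for any metabolite.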